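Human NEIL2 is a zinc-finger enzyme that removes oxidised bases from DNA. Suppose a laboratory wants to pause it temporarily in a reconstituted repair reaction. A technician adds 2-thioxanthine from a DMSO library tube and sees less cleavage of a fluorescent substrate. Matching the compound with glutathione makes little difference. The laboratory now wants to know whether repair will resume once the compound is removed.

Recovery cannot be assumed. Storage in DMSO can generate the thione's disulfide, which oxidises zinc-binding cysteines and leaves lasting damage. One equivalent of glutathione offers little protection, so its failure proves little.

Look for the disulfide by LC-MS, and compare the tube with reduced compound freshly prepared without DMSO. Record zinc release over an hour with the dye PAR at 500 nm in EDTA-free buffer, with and without five equivalents of TCEP. Release that requires the stored material and is blocked by TCEP points to oxidation, making the preparation unsuitable for a temporary pause.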